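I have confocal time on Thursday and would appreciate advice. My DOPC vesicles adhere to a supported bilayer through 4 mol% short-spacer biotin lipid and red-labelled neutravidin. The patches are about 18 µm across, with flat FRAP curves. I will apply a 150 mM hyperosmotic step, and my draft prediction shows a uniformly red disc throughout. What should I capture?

Redraw the disc slightly larger, with small black holes around its margin, no prominent rims and a largely unbroken centre. Flat FRAP curves exclude only appreciable diffusion. Water blisters pull on bonds hard enough to sweep even your packed layer aside, while crowding limits blister size and reach.

On Thursday, start filming neutravidin and a separate lipid label before the step. Verify that each hole lies under a dome, then total the background-subtracted red signal across the adhered area. Constancy after bleaching correction supports intact movement, which deserves checking because the evidence is still slim.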